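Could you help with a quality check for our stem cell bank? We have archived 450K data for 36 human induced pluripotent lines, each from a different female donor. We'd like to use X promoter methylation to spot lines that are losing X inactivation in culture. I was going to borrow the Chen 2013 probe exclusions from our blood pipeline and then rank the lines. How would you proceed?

First, break each borrowed list down by chromosome, counting unique IDs against the manifest. You will find X and Y entries in Chen's cross-reactive list and none in the polymorphic one. However large the total exclusion looks, it tells you nothing about X, where donor variants could still pass for differences between lines.

Next, substitute an up-to-date variant annotation and confirm that it contains X probes. Budget for losing some 150–180 of them when excluding variants above 1% frequency. Rank the lines only after verifying those removals, and count afresh if you move to EPIC.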